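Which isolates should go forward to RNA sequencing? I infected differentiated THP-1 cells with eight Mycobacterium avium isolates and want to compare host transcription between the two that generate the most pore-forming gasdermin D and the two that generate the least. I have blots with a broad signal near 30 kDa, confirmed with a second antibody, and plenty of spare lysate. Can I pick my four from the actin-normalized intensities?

Best answer: Reblot before choosing, because your ranking could change. In mycobacteria-infected THP-1 cells, that signal can hide two gasdermin D fragments, only one matching the pore-forming fragment. Both can bind both antibodies.

Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run this reference beside your samples, resolving bands 1–2 kDa apart. Rank isolates using only the band aligned with the reference fragment, divided by actin. Expect the upper band, but check the alignment, since evidence for that order is limited.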